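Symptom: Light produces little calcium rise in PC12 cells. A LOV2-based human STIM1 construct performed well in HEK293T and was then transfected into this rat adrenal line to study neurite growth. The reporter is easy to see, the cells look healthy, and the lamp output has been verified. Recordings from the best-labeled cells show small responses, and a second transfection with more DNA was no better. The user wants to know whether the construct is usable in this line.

The usual remedy is to push expression higher and image the brightest cells, but this can hide a working tool. The fragment depends on endogenous Orai, and responses can shrink as actuator levels climb. Good performance in HEK293T does not guarantee a suitable balance elsewhere.

1. Prepare parallel dishes with the actuator alone and with actuator plus human Orai1 on one transcript. A Drosophila actuator with Drosophila Orai is a faster alternative. Do not mix human and fly components.
2. Record across the full range of labeling. Barely positive cells may be your best responders, and silent cells must stay in the analysis.
3. Capture a truly unstimulated baseline, F0, using a red indicator and a near-infrared reporter. Fura-2 excitation can activate LOV2 within seconds, so with that dye take only the first ratio frame as resting calcium.
4. Measure (F − F0)/F0, or the ratio change, at one fixed time. Begin near 100 seconds for the human actuator or 15 seconds for the fly pair, and adjust to your traces.
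5. Plot each response against reporter brightness. Examine the curve and use a two-sided correlation test, since the trend may run downward.
6. Plot resting calcium against brightness as well, because a high baseline deflates normalized responses. Check leak separately by looking for nuclear NFAT after fixation in the dark.
7. If brighter cells respond less, adopt the channel-containing construct or reduce expression. Co-expression has worked when bright cells respond again, and a flat relationship is enough. Use modest doses, especially with the fly pair, whose dark activity grows with expression. If native Orai is what you are studying, titrate the actuator instead of adding channels.

The downward trend is documented in only one β-cell line, and its cause is unproven. The actuator alone works well in hippocampal neurons, so excitability is not a diagnosis. Let your PC12 plot decide.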